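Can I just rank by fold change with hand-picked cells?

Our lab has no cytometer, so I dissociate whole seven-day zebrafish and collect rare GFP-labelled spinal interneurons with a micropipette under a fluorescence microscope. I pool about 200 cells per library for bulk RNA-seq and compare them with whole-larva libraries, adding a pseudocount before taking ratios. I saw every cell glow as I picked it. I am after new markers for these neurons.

Best answer: Sort your top hits by the organ that normally expresses them, watching for pancreatic enzymes. Your eye, like a cytometer gate, can accept digestive cells that autofluoresce or weakly express GFP. A handful per pool can supply enough exclusive transcripts to lead the ranking, while your pseudocount shrinks the ratios of modest neuronal genes. Put any digestive block aside, see where known interneuron markers fall, and hunt that far down. Then check candidates by in situ hybridization in whole larvae. Picking more pools the same way will not remove the problem.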